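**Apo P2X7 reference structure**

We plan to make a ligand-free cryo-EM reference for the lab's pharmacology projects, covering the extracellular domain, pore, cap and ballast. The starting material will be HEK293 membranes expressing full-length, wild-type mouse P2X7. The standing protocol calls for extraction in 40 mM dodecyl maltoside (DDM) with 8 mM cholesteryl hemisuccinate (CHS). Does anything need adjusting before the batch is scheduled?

1. **Check the receptor's species.** It is human P2X7 that can show weak cytoplasmic density after low-CHS preparation. Human extractions therefore start at 40 mM DDM with about 17 mM CHS, which gives maps with that region included.

2. **Match the recipe to this construct.** The receptor here is mouse, regardless of the host cells, and 8 mM CHS gives a complete mouse map.

3. **Proceed as written.** Nothing needs correcting, so extract in 40 mM DDM with 8 mM CHS and purify in the usual buffers.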